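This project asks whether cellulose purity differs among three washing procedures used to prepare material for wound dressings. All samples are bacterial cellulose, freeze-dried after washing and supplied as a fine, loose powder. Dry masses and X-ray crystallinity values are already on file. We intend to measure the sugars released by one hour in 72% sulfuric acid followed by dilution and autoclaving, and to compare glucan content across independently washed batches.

We will retain the standard one-hour swell. Milling and longer swelling are warranted for coarse, agglomerated microcrystalline grades or other celluloses known to resist the acid, where undissolved material lowers the apparent glucan. Our samples are finely divided bacterial cellulose, which lacks those dense granules and normally hydrolyses fully on the usual schedule. Crystallinity plays no part in this choice, as it gives little warning of resistance.

Each batch will be processed as follows.

1. We will dry the material and accurately weigh three portions of approximately 5 mg.
2. Each portion will receive 50 µL of 72% (w/w) sulfuric acid and be mixed until uniformly wet.
3. The tubes will stand for one hour at room temperature, with occasional mixing.
4. After careful addition of 1.45 mL of water, they will be autoclaved at 121 °C for one hour. Every load will contain sugar recovery standards and samples from all three washing procedures.
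5. Cooled tubes will be centrifuged, any sediment recorded, and the supernatants analysed for sugars.

The primary outcome will be calculated as:

Glucan % = 100 × glucose concentration × hydrolysate volume × dilution factor × 0.90 ÷ (dry mass × fractional recovery of the glucose standard).

Concentration will be in mg/mL, volume in mL and mass in mg. Any other sugars will be converted with their own recoveries, using 0.90 for hexoses and 0.88 for pentoses.

Results will stay on a dry-mass basis, because rescaling sugars to 100% would remove the non-sugar impurities that we want to detect. Well-washed material should approach 100% glucan. Lower values will prompt checks for residual protein and salts.

Triplicates will be averaged to give one value per batch. We will then report the differences between washing procedures with confidence intervals, treating the independently washed batch as the unit of replication.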